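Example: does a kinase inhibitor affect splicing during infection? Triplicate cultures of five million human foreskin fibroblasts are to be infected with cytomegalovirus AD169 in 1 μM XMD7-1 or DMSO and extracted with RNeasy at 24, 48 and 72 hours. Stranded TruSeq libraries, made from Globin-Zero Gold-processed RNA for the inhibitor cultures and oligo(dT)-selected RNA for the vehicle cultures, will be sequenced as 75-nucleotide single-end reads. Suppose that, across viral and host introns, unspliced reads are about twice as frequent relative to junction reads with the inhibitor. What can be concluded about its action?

Let's follow an unspliced transcript into each library. In the inhibitor arm, Globin-Zero Gold removes ribosomal and globin RNA and leaves the rest, including nascent transcripts that still contain introns. In the vehicle arm, oligo(dT) captures polyadenylated RNA, most of which has finished splicing. We have therefore changed the RNA population we sample along with the drug.

Could ribosomal depletion itself distort the comparison? Its modest capture biases would largely cancel if we used it in both arms. Here, however, only one arm retains the unfinished transcripts. We need just a twofold difference to explain the result, and depleted libraries commonly contain severalfold more intronic signal than poly(A) libraries. A general rise across host and viral introns is exactly what we would expect with an inactive compound.

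Normalising to junction reads cannot help, because that ratio is what the preparation changes. Nor can the triplicates or time points, since every inhibitor sample shares the same preparation. Host introns cannot serve as a correction either, as the drug might affect them too.

So we can conclude nothing about XMD7-1's effect on splicing. The likeliest source of the twofold difference is library preparation, although a real effect could be hidden within it. We should remake both arms together by one method, preferably ribosomal depletion of DNase-treated RNA, using leftover extracts if available. We can also compare spliced and unspliced forms of a few viral and host transcripts by random-primed RT-qPCR on unselected RNA, with no-RT controls to exclude viral DNA.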